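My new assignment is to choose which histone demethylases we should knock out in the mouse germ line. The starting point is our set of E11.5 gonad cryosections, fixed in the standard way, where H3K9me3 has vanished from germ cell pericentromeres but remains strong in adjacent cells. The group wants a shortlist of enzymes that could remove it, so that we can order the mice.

I could be hunting an eraser for a mark that is still there. Routine fixation can blank H3K9me3 in E11.5 germ cells while sparing their neighbours, so that internal control cannot reassure me. Extra fixation preserves the signal, and I should not count on antigen retrieval. I will post-fix spare sections in 4% paraformaldehyde for 30 minutes at 37 °C, restain with OCT4, and check nuclear spreads from fresh gonads. I expect only some reduction. We should order no mice to explain erasure unless both preparations show it.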